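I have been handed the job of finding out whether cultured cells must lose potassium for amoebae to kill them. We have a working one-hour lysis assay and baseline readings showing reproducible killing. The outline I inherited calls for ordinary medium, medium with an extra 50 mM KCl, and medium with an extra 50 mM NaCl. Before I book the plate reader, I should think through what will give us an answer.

That outline assumes sodium does nothing. Yet so much NaCl, or even choline chloride, can stop most amoebic killing, and two nearly complete rescues would tell me little about selectivity. I need potencies. I'll run all three chlorides in doublings from about 1.5 to 50 mM added, alongside unsupplemented medium, and fit each half-inhibitory concentration (IC50). If each control's IC50 divided by KCl's is reliably above one, I have evidence for selectivity. I'll also titrate potassium sulfate at half the molarity, since it should track KCl if potassium is responsible.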